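Immune cells in a collagen droplet can creep outward even when equal attractant is added inside and out. Possibly the collagen binds some, leaving a faint gradient. Subtract this supposedly directionless control from a migration test, and some real attraction disappears with it. Any baseline that produces a little of the measured effect can swallow a weak response.

**Exercise**

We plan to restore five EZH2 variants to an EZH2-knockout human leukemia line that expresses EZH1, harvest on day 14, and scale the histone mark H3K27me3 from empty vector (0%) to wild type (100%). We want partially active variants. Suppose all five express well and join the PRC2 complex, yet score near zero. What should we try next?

**Solution**

Before making more variants, ask whether the baseline has a source of signal that the samples lack, since subtracting it would erase modest activity.

Empty vector corresponds to the uniform droplet, and the related enzyme EZH1 to the faint gradient. EZH1 protein rises after knockout and falls when EZH2 returns, whether active or inactive. It probably uses the vacant PRC2 partners to maintain some methylation. The variants therefore score too low, and we might discard exactly those we wanted.

With droplets, one can leave the attractant out. Here, leaving something out creates the trouble, so the baseline needs something put back. Repeat the experiment with catalytically dead EZH2, such as Y731F, as 0%. Match expression, confirm that the dead protein assembles, and check that EZH1 is similar across rescued arms. Within each replicate, calculate 100 × (variant − dead)/(wild type − dead) from spike-in-normalized signals, and report empty vector separately on that scale.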